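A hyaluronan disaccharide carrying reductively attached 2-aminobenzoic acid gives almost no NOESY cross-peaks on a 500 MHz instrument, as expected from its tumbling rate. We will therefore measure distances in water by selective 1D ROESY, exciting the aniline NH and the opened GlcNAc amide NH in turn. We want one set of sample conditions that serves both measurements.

Most people would choose pH 7.5 to 8 from generic rates. However, exchange at rate k drains ROESY magnetization and adds k/π hertz of linewidth. For the aniline, k is probably kA[H+], and for the amide it is kB[OH−]. Equating them gives pH = [pKw + log10(kA/kB)]/2, so tenfold errors in both constants can move the answer one unit. Therefore, scan pH 6 to about 10 and optimize the weaker signal, favoring 9.4, a value established only for the tetrasaccharide. Confirm that proton and carbon shifts match those at pH 6 before applying the conformation near neutrality.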